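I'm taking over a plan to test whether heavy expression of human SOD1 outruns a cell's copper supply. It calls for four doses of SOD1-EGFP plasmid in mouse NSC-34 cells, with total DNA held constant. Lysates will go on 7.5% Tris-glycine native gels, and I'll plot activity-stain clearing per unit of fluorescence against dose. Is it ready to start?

The plan lets one property, mobility, vouch for what a band contains. But differences between molecules can cancel, leaving distinct species indistinguishable. I remember that a four-residue bacterial wall peptide, once shorn of an alanine, exactly matches a three-residue one in mass and gets misidentified.

Here, charge and shape could offset the tag's added mass and leave the fusion beside mouse SOD1. Host clearing would count for most at the lowest dose, where fluorescence is least. My ratio would then fall as expression rose, imitating the copper shortage that I'm testing for.

And on this gel, SOD1-EGFP really is too close to mouse SOD1 to quantify properly. I'll reclone into tdTomato, which gives enough separation, and keep the EGFP plasmid for microscopy and denaturing blots. I'll add an untransfected lane and an inactive G85R-tdTomato lane, and plot the dose series only once both show no clearing at the fusion positions.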